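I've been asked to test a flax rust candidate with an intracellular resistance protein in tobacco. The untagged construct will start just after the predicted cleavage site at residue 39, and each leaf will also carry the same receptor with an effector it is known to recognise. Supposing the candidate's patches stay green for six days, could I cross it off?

Poor transformation is the obvious worry, but the known pair would expose that. My difficulty is that I'd be interpreting silence from a deletion without knowing what else it had broken. One lesion often disables several things. Zymomonas lacking ATP synthase's catalytic part is also, inexplicably, poor at making ATP by other routes, so its flat trace proves little.

My deletion is meant to stop secretion, but 39 residues could reach into something needed for stability or recognition. Green patches might then make me throw away the right gene.

I could conclude only that this construct fails. An unusually deep predicted cut can wipe out recognition when sparing four residues, or the whole signal peptide, gives strong necrosis. Since other effectors fail uncut, I'll recover the entire coding sequence and compare it with deletions of 20, 26, 32 and 39 residues in one vector, with and without the receptor. If all are negative, I'll try resistant and susceptible flax.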